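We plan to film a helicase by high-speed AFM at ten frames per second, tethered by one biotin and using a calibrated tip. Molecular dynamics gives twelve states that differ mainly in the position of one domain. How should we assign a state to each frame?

Your molecule can rock while its image is assembled, whereas a static template assumes one pose throughout. When a model forbids something real, its adjustable quantities take up the error. Spectroscopists risk this when they fix a line width that electron hopping actually narrows, possibly inflating the fitted hopping rate.

Your adjustable quantities are state and orientation. Motion between scan lines frays the outline, so whole-image matching can choose wrong states and exaggerate diversity, even with a known tip and restricted tilt.

Instead, render at least a million images line by line, jittering each line's pose with standard deviations of 0.9 nm laterally, 2.5° in tilt and 5° in-plane. Train a classifier and denoiser on these and their clean partners. Assign the state first, then fit only that state's orientation to the denoised frame.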